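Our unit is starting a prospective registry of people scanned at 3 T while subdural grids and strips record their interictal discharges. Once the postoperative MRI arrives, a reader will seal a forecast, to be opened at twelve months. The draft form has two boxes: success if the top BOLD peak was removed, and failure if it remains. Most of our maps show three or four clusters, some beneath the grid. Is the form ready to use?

The clusters beneath the grid sit where your measurement is weakest. Metal contacts attenuate signal within roughly 1.75 cm at 3 T, so the cortex that matters may rank below a distant response. Removing it could control seizures while your form forecasts failure.

Admit only maps with a confidently dominant peak, and give the reader four boxes.

1. The top peak is inside the cavity. This is full concordance, which does not assure success.
2. The peak is outside but within 2 cm, and its cluster overlaps the cavity. Make no forecast.
3. The top cluster is untouched, but another significant cluster was removed. Make no forecast.
4. No significant cluster was removed. Forecast a poor outcome.

Compare the first and fourth boxes on Engel I–II versus III–IV with Fisher's exact test. List the middle boxes separately, and allow for them taking about two fifths of usable maps when planning recruitment.

Support for this scheme is limited, and laboratories disagree. Check it by also scoring your original two-box rule and counting its wrong forecasts of failure.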